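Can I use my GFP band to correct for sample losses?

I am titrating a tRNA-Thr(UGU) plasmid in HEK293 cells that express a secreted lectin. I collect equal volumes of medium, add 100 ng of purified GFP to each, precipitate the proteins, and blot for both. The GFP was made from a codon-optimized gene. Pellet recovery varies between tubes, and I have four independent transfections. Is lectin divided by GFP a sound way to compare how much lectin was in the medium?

Yes. GFP becomes a misleading denominator when the cells receiving the tRNA also translate it. Supplying a scarce tRNA can then boost even an optimized reporter with almost no matching codons, hiding part of the target's increase.

Yours goes in as finished protein after collection, so the tRNA cannot change its amount. Calculate lectin/GFP for each tube, divide by the ratio for the no-tRNA sample, and average your four transfections. As with any recovery standard, this assumes that both proteins precipitate similarly. It corrects for handling losses, while your replicates average out random differences in delivery.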